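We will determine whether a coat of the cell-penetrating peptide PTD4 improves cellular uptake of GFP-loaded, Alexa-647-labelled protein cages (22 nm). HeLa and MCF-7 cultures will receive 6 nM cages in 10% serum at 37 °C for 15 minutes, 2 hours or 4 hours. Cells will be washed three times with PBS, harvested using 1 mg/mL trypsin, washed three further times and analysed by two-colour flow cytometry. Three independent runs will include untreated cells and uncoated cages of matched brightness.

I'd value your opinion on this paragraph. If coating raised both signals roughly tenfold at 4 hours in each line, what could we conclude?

Following the cages from medium to detector, the first place they can stop is the cell surface. A cationic coat can promote sticking, PBS removes such material poorly, and the cytometer cannot tell outside from inside. Both colours would rise together, so their agreement would not settle this. Your harvest, however, includes 1 mg/mL trypsin and three more washes. Trypsin cuts after the arginines in PTD4 and trims the surface proteins, including proteoglycan cores, that would hold the cages. To explain a tenfold rise, surface material would have to survive this and still supply about nine tenths of the signal after four hours of active endocytosis. Some residue is plausible, but that much is unlikely. A much smaller signal at 15 minutes would add reassurance.

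Once inside, most cages will probably pass through endosomes, where they may be recycled, degraded or occasionally released into the cytosol. Acid dims GFP, whereas Alexa-647 stays bright and can persist after its protein is digested. Different routing could therefore distort the GFP ratio, but a similar rise in the acid-insensitive dye argues against that as the explanation. Matched starting brightness also excludes a simple labelling difference. What the final number loses is location and integrity, because a cage in an endosome counts just as released material does.

You could reasonably conclude that PTD4 substantially increases uptake of the cages and their GFP cargo in both lines, with roughly tenfold more accumulated signal at 4 hours in 10% serum. Calculate that ratio after subtracting untreated-cell autofluorescence, and treat it as approximate if uncoated cages barely exceed background. The paragraph is sound for that question, though I would add the trypsin incubation time. Claims of endosomal escape, cage opening or cytosolic delivery would need imaging or a cytosol-specific assay.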